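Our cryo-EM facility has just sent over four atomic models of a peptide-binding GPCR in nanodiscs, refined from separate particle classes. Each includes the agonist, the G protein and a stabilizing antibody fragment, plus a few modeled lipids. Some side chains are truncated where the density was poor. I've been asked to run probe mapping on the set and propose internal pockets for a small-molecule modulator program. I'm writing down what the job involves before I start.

These coordinates come from a microscope, but the protein is still a GPCR, so I can't lean on FTMap's 16-cluster rule from soluble proteins. A perfectly good allosteric pocket may show 7 to 13 at its strongest spot, probably partly because the agonist cavity and lipid grooves soak up probes. I'd risk throwing out around two-fifths of the real sites. The useful question is which pockets lead within each model.

Preparation comes first. I'll keep only the seven-helix domain, so that the G protein and antibody attract no probes, and rebuild those truncated side chains before they pose as cavities.

Each model then gets two runs. FTMap will rank separate hot spots by cluster number, and FTSite will rank neighboring spots as groups by protein contacts. A pocket goes on my list if it has FTMap spot 0, 1 or 2 or coincides with one of FTSite's best three.

A roomy cavity could have its probes split several ways. Before crossing one off, I'll add together its spots with centers within about 5 Å and list it if the sum makes the top three. I only have isolated examples to justify that, so I'll note where I used it.

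Counts shift with conformation, so success in a single particle class is enough, and I'll include any deposited structures too. Higher counts can go first in the queue, but inventing a gentler threshold would have no validated basis. Laying the agonist and lipids back over the maps will show which leaders are simply their sites.

For a check, I'll treat related modulator-bound receptors identically, preferably cryo-EM ones, and ask whether a listed hot spot sits within 5 Å of the ligand I took out. If it doesn't, I'll go further down the ranks for this family.

My proposal needs caveats. The approach rests mostly on crystals grown with modulators, and ours has none bound, so I may miss pockets. I can't give a false-positive rate or promise potency. Blank areas facing the nanodisc lipids tell me nothing, because neither program was parameterized for that environment.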